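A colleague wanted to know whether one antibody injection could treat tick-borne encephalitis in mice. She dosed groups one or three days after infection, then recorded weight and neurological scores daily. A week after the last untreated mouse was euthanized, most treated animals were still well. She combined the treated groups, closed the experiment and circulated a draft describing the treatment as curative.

The draft can claim that treatment extended life, but the observation period cannot support a cure. With neurotropic viruses, neutralization can hold disease back temporarily, while lasting control may depend on the animal's own response. Even immunocompetent mice can have a viral rebound two to three weeks after injection, and some may die over two months after infection.

The essential revision is to repeat the work with several months of weighing and scoring, under the same humane endpoints. She should draw one survival curve per dosing day, since pooling can hide a schedule that fails. Earlier treatment usually works better in mice, though that order is not guaranteed.

A treated group without adaptive immunity would show how much time the antibody buys without that help. Quantitative RT-PCR on brain tissue at the final endpoint would reveal whether outwardly healthy survivors still carry viral RNA.

The evidence for late relapse comes largely from lyssaviruses and varies among laboratories. She should use the longer experiment to find out whether it applies to her virus.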